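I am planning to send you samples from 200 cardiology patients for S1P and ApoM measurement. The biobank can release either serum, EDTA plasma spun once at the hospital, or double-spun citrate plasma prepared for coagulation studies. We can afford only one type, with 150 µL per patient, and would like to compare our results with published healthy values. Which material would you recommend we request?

I'd request the EDTA plasma, since it best matches published healthy plasma values and suits both assays. Your 150 µL should cover both, ideally as a previously unthawed aliquot.

First ask the biobank about spin settings, residual platelet counts and processing times, because red cells and platelets raise S1P, and single spins clear platelets unevenly between labs. If the spin was gentle, many platelets remained, or delays were variable or beyond about an hour, choose the double-spun citrate, provided it was processed promptly. Its liquid anticoagulant lowers concentrations by roughly 15 to 20%, so comparisons need a haematocrit-based correction. A long, hard first spin can also raise citrate S1P slightly, though not in every lab, so check with split fresh blood before adjusting for it. Avoid serum, as clotting releases platelet S1P.

Published values vary between laboratories, so try to include 20 to 30 identically processed healthy controls, even at the cost of a few patients. Please also request blood counts, lipids, and statin and antiplatelet use.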